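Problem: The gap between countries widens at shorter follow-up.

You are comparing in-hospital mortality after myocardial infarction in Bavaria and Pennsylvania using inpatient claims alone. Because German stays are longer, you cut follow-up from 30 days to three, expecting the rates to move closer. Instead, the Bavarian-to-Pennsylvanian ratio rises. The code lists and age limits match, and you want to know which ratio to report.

Likely cause: The American file lacks some of the earliest deaths. Emergency department deaths there may be billed as outpatient visits, whereas German hospitals normally bill them as stays. A short window gives those missing deaths more weight.

Check: Confirm each system's billing practice and count deaths by day of stay. Where recording is complete, expect roughly a quarter or more on the arrival day. A much smaller share suggests omissions.

Fix: Return to 30 days and remove every same-day stay, fatal or not, in both regions. Calculate (D − D0)/(N − N0), where N and D are inpatient cases and their deaths, and N0 and D0 are same-day stays and their deaths. Identify these by matching admission and discharge dates, since length-of-stay fields may round zero up to one. Keep transfer rules unchanged, standardize by age and sex, and report this ratio beside the conventional one.

Limits: The new rates understate absolute mortality and discard deaths that may reflect early care. Differences in severity, coding and length of stay can still contribute to the gap.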